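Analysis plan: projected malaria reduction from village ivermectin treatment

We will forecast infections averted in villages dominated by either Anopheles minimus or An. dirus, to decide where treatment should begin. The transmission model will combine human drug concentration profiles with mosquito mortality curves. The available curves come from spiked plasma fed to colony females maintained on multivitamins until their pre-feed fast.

The meals lacked red cells, which exaggerates killing of An. minimus and understates killing of An. dirus. Extended vitamins further understate An. dirus susceptibility. Both errors would favor treating An. minimus villages, and no common multiplier removes them.

Before forecasting, we will remeasure each curve using fresh whole blood, restricting vitamins to the first 48 hours after emergence and providing sucrose thereafter. This schedule appears to support control survival with little LC50 inflation. As evidence is limited, a sucrose-only group will check both assumptions.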